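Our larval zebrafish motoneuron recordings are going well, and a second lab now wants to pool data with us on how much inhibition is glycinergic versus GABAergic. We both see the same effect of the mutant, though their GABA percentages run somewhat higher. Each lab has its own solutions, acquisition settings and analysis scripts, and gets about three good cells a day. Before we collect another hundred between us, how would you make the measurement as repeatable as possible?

I'd agree on one protocol and find the source of the offset first. Start by running both scripts on the same ten recordings, which costs no fish. If the gap survives, swap solutions and record about five cells each, then exchange a person or fish if necessary.

Match larval age, motoneuron type, segment, temperature, chloride concentrations and junction-corrected holding potential. Check the paralytic too, since tubocurarine can block GABA-A receptors. Reasonable shared settings are 20 kHz sampling, 4 kHz filtering, and series resistance below 20 MΩ with under 20% drift.

Define the components pharmacologically, with excitation blocked, using 0.5–1 µM strychnine and 10 µM gabazine for fixed wash times. Alternate the order, because selectivity is imperfect and rundown inflates whichever component you block first. Finish with both to confirm complete block, and include a few vehicle controls. Choose one primary measure, preferably charge over a fixed window, since slower GABA currents contribute more to charge than to peak.

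GABA and glycine currents may reverse 10–15 mV apart, making the percentage depend on holding potential. This isn't seen everywhere, so measure both current-voltage relations during the solution swap. If the reversals agree, one voltage will do. Otherwise, compare slope conductances in each cell, or hold far from both reversals.

Each lab should record mutants and siblings on the same days, blind to genotype, and use one frozen script. Analyse with lab as a fixed effect and clutch and fish as random effects, checking for a genotype-by-lab interaction. A modest remaining offset won't prevent pooling, and your mutant effect has already survived two different methods.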